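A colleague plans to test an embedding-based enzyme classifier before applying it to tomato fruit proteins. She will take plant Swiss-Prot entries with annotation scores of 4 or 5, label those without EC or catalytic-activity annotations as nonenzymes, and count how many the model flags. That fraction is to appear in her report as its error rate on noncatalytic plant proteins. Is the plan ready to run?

The negatives need grading first. In microbial Swiss-Prot, the same selection leaves only about 60% with a supported noncatalytic role, and some entries have explicit catalytic annotations in current records. An embedding classifier scores the latter highest on average and supported nonenzymes lowest. The pattern isn't established for plants, so she should examine her own set.

With predictions hidden, she should read current names, families, EC and reaction fields, Gene Ontology terms and cautions, screening for inhibitors, pseudoenzymes and noncatalytic subunits. Each entry becomes enzyme (explicit catalysis), likely enzyme (strongly suggested), nonenzyme (supported noncatalytic role, no catalytic evidence) or uncertain. She should then compare grade sizes and mean probabilities, along with the flagged fraction before and after excluding both enzyme grades.

Why would those microbial entries score higher? Probably they include real enzymes that the model recognises. However, annotations and embeddings both follow homology, so inactive relatives could mislead both. Her next step is the same either way, because a missing annotation cannot establish inactivity. She should add the grading and describe her rate as positive calls among plant proteins lacking enzyme annotation.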